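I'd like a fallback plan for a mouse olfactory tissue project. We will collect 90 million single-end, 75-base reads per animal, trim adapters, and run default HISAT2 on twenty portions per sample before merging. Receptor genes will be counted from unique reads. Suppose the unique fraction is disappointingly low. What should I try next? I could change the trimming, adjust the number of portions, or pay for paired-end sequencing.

One of those options changes only how the work is shared out. With a tool that gathers clues from its input along the way, that can move a quality score without adding any information about the sample, so tuning it against the score may reward ignorance.

HISAT2 gathers splice sites, separately in each portion. You might hope that larger portions would resolve ambiguous reads, but with human reads they give fewer unique calls, probably because extra junctions uncover rival placements. Smaller portions let some multimappers pass as unique, adding roughly 0.5–1% to single-end unique counts. If mouse behaves likewise, choosing the best-looking run would lead you to the finest split, and to receptor assignments that are less secure than they appear.

First establish your baseline by aligning one animal's reads in a single multithreaded process. Compare unique reads, secondary alignments and mismatch rate with the twenty-portion run, and count the unique reads that change position. I suspect that your unique fraction will drop a little, which is no reason to reject the unsplit run. Settle on one or a few processes for every animal, and hold that number fixed while testing the trimming. If too many reads remain ambiguous, spend the money on paired ends.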